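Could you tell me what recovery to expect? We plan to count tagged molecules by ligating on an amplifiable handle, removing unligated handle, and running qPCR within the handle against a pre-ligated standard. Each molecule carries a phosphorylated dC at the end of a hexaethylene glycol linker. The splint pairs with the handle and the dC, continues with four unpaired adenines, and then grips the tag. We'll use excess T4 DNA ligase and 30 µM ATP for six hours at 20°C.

Your count depends on a pliable connection reaching across a gap whose width is set by something else. If that something is rigid and too long, the ends seldom meet, however well each is held. A segment that can buckle is much more forgiving.

Here the gap is set by the four adenines. Stacked, they span about 26 Å, while your linker typically covers 19 Å and reaches only 24.5 Å when pulled straight. Stacking probably keeps the dC from the junction, although that explanation rests on yields and geometry, with no structures behind it. Expect to capture around a fifth of your molecules. Because your standard skips the ligation, you would read that as about fivefold less material than you have.

The unpaired stretch has to lie within the linker's reach or be able to bulge aside, and long adenine runs are poor at both. Replace yours with two thymidines, which should bring recovery to about 90%. If you need four positions, make them all thymidines and expect nearer 80%. Before counting anything, run a time course with 3.3 µM phosphorylated substrate, 4 µM ligase and 1.25 equivalents each of splint and handle, and measure the ligated fraction on a denaturing gel.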